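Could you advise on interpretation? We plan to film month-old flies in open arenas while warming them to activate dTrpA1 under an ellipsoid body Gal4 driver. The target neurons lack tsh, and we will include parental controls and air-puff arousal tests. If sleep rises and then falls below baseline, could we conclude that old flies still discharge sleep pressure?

Stillness might not be sleep, but your video and arousal tests address that.

My concern is letting a single tag stand for a cell type. Tags are often shared, so the named cells inherit others' properties. Rat fat stromal cells, for instance, already carry several markers of myelin-forming cells, which exaggerates their conversion during reprogramming.

Your driver may also tag ventral nerve cord neurons. In one central complex line, these probably produce the decrease that follows brain-induced sleep. If yours is similar, you could declare homeostasis intact without having measured it.

So not yet. Repeat in equally old flies with and without tsh-Gal80, with matching controls, and confirm by GFP that it clears the cord but spares your target. Test its effect on each phase separately. Comparable induction without the later fall argues against rebound, while survival of both leaves homeostasis possible.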